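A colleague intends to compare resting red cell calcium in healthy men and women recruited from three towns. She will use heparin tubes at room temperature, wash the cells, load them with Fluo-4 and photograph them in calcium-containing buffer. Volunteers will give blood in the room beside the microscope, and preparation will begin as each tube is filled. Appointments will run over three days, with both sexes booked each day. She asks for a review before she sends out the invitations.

Room-temperature heparin deserves a second look when blood has to wait. In that anticoagulant or in EDTA, healthy human red cells show an increased resting Fluo-4 signal within three days, with the contributions of calcium and dye behavior still uncertain. For transported samples, the default would be citrate-phosphate-dextrose-adenine (CPDA) at 4°C and measurement within 72 hours. Since experience differs among labs, she would also verify that handling against the same donors' fresh blood in a shared session.

Here, however, the volunteers do the traveling. Each sample goes directly from the arm into preparation, and the three days describe only the appointment calendar. No blood is stored, so a storage artifact has no opportunity to develop.

Fresh resting signals are similar across anticoagulants, which leaves her nothing to gain from changing tubes, chilling them or running a shipping test. She should keep dye loading, equilibration time and camera settings constant, as in any intensity comparison.

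I recommend that she keep the heparin tubes and send the invitations.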